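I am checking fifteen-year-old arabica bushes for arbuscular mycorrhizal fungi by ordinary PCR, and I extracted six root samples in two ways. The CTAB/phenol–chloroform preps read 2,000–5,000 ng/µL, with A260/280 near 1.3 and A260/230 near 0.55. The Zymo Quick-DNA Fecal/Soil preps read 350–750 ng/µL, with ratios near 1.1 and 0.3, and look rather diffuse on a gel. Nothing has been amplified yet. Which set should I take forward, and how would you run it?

Most people would choose the CTAB set for its higher yield and better ratios, or extract everything again. Start with the kit set instead, and expect it to work. It has been through an inhibitor-removal filter, and the ultraviolet-absorbing compounds that remain need not inhibit Taq at working dilution. CTAB preps from coffee roots can fail despite slightly better ratios, through either inhibition or the heavy dilution their inflated readings demand.

1. Keep all six kit extracts. Diffuse genomic DNA can still supply a short target.
2. Dilute each by its reading divided by 20. For 500 ng/µL, mix 2 µL with 48 µL of water. The true concentration is probably below the nominal 20 ng/µL, but this multicopy target needs little template.
3. Put 2 µL into a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR. Include a no-template control.
4. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
5. Accept any extract giving a distinct band near 300 bp while the control stays blank. Faint, much smaller products are probably primer dimers. Confirming identity requires sequencing.
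6. For failures, try both more and less template, and spike a reaction with amplifiable DNA. If the spike fails too, suspect inhibition. If it amplifies, suspect insufficient target.

If a sample does need replacing, grind about 250 mg of fine roots in liquid nitrogen and use the kit again, adding buffer if the roots soak it up. Do not count on PVP alone to rescue CTAB. Predigestion with proteinase K and β-mercaptoethanol improves kit ratios, but roughly doubles extraction time and has not been shown to improve detection.

The evidence is slim, so let your own gel decide. It covers band presence in colonised roots and does not extend to weak colonisation, quantitative PCR, long amplicons or community sequencing.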